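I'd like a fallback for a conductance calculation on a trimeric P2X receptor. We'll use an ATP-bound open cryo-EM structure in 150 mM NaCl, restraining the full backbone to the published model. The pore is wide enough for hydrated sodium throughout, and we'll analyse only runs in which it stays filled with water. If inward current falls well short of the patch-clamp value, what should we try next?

Most people would blame a dewetted gate, but your requirement for a water-filled pore excludes that.

I would look at how much else you are holding still. Pinning a structure also pins its supply routes, and when those are cramped they set the flux, however generous the passage beyond.

P2X receptors admit ions through lateral fenestrations just above the membrane. If those are too narrow in your model, current will be low, and you might wrongly reject the structure or retune the force field. In pentameric channels, frozen extracellular entrances can cost severalfold in inward current and create false rectification. For your trimer, this is only a suspicion.

To test it, let the entrances relax before you measure. Run about four replicates of 1 µs with neither backbone restraints nor voltage, retaining ATP with distance restraints near 0.25 kcal/mol/Å². When fenestration radii plateau, select at least two representative frames with wet pores, discarding any that have collapsed. Restrain each to itself at 5 kcal/mol/Å², and run both polarities alongside the published model. Wider fenestrations with greater inward current, at a similar pore radius, would support the diagnosis.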